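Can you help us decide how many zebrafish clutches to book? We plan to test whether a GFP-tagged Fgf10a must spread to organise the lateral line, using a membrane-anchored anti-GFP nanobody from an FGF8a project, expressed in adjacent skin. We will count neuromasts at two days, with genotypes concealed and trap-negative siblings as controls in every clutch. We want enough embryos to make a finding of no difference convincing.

Variation between clutches is the usual concern, but your sibling controls let you account for it.

Your sample size, however, rests on an effect that you have assumed from a tool's performance on another target. Sharing a tag does not ensure that two proteins are captured alike. When the manipulation fails, extra replicates only give a more precise comparison between two effectively untreated groups.

If your skin cells don't retain Fgf10a, you could spend months establishing, with narrow confidence intervals, that its spread seems dispensable. I don't know that they will fail. However, family resemblance is no assurance: nanobody trapping works for zebrafish FGF8a, whereas in C. elegans a Morphotrap that captures Wnt takes up no visible EGL-17::YPET, which is also an FGF. That failure is unexplained.

Book an imaging pilot before fixing the numbers. Look for ligand on skin near the source, present only with the trap. Then measure ligand in receiving cells, matching stage and distance from the source. If there is no capture, consider expressing an Fgf10a-binding receptor isoform in the skin, and inspect that tissue for effects of signalling. In worms, EGL-15(5A) in body wall muscle makes a working sink, but displaces only about half the sex myoblasts. That fraction needn't carry over to fish, so allow for many unaffected embryos, and calculate your clutch numbers from a pilot in which capture and depletion are both confirmed.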